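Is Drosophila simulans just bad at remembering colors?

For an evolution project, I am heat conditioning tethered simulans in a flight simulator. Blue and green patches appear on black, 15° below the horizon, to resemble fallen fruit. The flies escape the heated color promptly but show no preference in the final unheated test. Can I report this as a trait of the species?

Raise the patch centers to about 20° above the eye's equator, with each head leveled, and test again. In melanogaster, low or eye-level patterns on black can support almost no memory even though flies tell them apart and escape the heat. Your fruit-like placement could therefore be hiding a real ability. The angle is not established for simulans, so also try separate groups from −20° to +30° in 10° steps. Choose by preference in the unheated test, and repeat that position with new animals before describing the species.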